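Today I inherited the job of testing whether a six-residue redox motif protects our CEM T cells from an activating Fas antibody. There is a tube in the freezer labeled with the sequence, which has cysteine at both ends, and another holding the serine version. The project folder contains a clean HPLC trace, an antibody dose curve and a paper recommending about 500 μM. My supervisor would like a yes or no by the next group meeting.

My first impulse is to thaw the tube and use the paper's dose, but I only know that the residues match. The HPLC trace doesn't tell me what is on the ends. I need the certificate and the paper's full methods. If the authors used Ac- and -NH2 and ours says H- and -OH, we have a different compound. That would be an easy slip, since free ends are what suppliers make unless told otherwise.

With terminal cysteines, it could reverse my answer. I should expect uncapped peptide at 500 μM to harm the cells badly, and I would end up reporting "no" for a motif that might work when capped. Making it fresh or exchanging the counterion won't cap it. If our ends are free, I'll reorder both peptides acetylated and amidated, even if that means missing the meeting.

I'll reduce the capped material with dithiothreitol at 37°C for 30 minutes, using at least one equivalent per disulfide. Ellman's reagent will tell me whether that was enough, once I account for the reductant's own signal. Every control gets the same carryover.

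My first plate will have no antibody, just peptide from 10 to 600 μM in our assay medium, at our density, for the full incubation. I'll calculate 100 × (treated − blank)/(untreated − blank) and keep doses giving about 90% or better. The warning about free ends rests on little evidence, with no established threshold or mechanism, so any uncapped stock goes on that plate too. If it kills, I'll try catalase to see whether peroxide is involved.

Then I'll add peptide and antibody at the same moment. The serine version will show whether the thiols matter, though it can't vouch for its parent's safety. I'll read ATP and dye exclusion, and say "yes" only if both improve. Better staining alone could just mean slower death.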